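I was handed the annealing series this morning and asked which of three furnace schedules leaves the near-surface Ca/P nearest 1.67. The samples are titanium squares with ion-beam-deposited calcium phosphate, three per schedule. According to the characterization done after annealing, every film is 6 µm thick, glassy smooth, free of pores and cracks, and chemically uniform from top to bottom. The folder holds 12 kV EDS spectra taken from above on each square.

Do I need anything beyond these spectra? With a bumpy anodized layer over titania, I would section and run line scans, because overhead readings could run high and reshuffle the order. But these films are smooth and uniform, and my signal comes from the top 1.5 µm or less of the available six. Sectioning would show me the same material in the same geometry. I will use the folder as it stands, calculate atomic Ca/P per square, and rank the schedule means by closeness to 1.67, with their spreads alongside.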